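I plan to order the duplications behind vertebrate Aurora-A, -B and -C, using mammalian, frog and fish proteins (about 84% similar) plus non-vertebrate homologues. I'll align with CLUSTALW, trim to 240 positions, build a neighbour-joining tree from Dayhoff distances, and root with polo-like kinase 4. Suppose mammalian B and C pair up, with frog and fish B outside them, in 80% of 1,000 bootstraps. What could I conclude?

Let's first see how much signal you have. At about 84% similarity, 240 positions give roughly 40 differences per pair, or perhaps 60 if that figure counts conservative replacements as matches. That is around 0.2 to 0.3 substitutions per site after correction, well short of saturation.

One concern is that neighbour-joining with Dayhoff distances could create the grouping through a poor substitution model. At these distances, the correction for repeated changes is only about 10 to 20%, and another reasonable model would shift most distances in the same direction. To change the tree, the errors would have to differ between lineages by enough to erase the branch uniting B and C. That is possible for a branch of only a few changes, but there is no particular reason to expect it here. If C evolves quickly, it would tend to be pulled towards the distant sequences and away from mammalian B, which works against your result. A maximum-likelihood run is a cheap check, and I would expect it to agree.

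The other concern is PLK4, which differs at roughly 60% of positions and may place the deepest root poorly. However, it would have to pull the root inside the B/C group to alter your reading. Your vertebrate A and non-vertebrate sequences provide much closer reference points, making that unlikely.

You could therefore conclude, with moderate support, that A and the B/C ancestor separated first, provided the A sequences form their own group, and that B and C arose by a later duplication on the lineage leading to mammals, after it split from amphibians. Frog and fish B are then co-orthologues of both mammalian genes. The 80% measures consistency across resampled sites and is not the probability that the history is correct. To call the duplication strictly mammalian, you would need birds and reptiles too.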